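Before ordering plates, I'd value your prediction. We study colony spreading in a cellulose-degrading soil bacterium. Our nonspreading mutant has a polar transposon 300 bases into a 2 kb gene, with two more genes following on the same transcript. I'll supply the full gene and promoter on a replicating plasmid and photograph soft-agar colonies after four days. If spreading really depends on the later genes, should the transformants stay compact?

That forecast relies on the supplied copy remaining separate from a resident copy that it closely matches. Where the two can join, a local replacement can restore a whole connected system, and a test expected to fail can succeed for an unintended reason.

You have about 1.7 kb of shared sequence beyond the transposon. A crossover there would set the plasmid's promoter and a complete gene in front of the two silent ones. Colonies could spread under precisely the hypothesis that you expect to keep them compact, and you would wrongly discard it.

I can't say how often this will happen at your locus. However, a one-gene replicating plasmid can revive downstream expression, probably by recombination, and even unanimous clones don't exclude it.

Collect cells from the photographed plates and measure both later transcripts, with wild type, mutant and empty vector for comparison. Test the transformants for vector-to-chromosome junctions, and use primers outside the cloned region to look for loss of the transposon. Spreading while the later genes remain silent would show that the supplied gene is enough. Spreading with their expression restored would leave your hypothesis open.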